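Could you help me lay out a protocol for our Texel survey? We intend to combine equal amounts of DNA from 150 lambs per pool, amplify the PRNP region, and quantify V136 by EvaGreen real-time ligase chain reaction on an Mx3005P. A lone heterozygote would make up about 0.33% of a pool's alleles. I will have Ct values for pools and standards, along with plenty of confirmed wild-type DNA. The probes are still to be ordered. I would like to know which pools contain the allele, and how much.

The setting to guard most closely is the fluorescence read hold. Make it as short as the instrument reliably permits, beginning at 30 seconds. At 40 seconds, wild-type background comes up about two cycles earlier and both of your limits become about threefold poorer. Efficiency doesn't change, so a handsome standard curve would give no warning that you could miss a lone carrier.

1. Order one probe on each strand shortened to a predicted Tm of 65–67°C. This gives limits three to four times better than probes at 69–70°C.

2. Take the PCR to plateau. To reduce scatter, treat 10 µl of product with 2 units of exonuclease I and 15 units of Antarctic Phosphatase for 90 minutes at 37°C, followed by 45 minutes at 68°C. Dilute it 400-fold for use as template.

3. Assemble the ligation reactions cold, which delays no-template signal. Use ordinary Taq ligase, since neither Pfu ligase nor gap filling improves detection under the same cycling.

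4. Ligate at 54°C for 6 seconds. Allowing 12–24 seconds costs a factor of two to three in the limits.

5. Take the 30-second read at 75°C. Compared with 74°C, this tightens replicates and improves quantification about threefold, with little effect on detection.

6. Run frequency standards and fit Ct = a + b × log10(frequency). Include about 25 wild-type samples, and calculate their mean Ct, m, and standard deviation, s.

7. Evaluate 10^((m − k × s − a)/b), setting k to 3 for the detection limit and 10 for the quantification limit. Test accuracy on known genomic mixtures, including one at 0.33%, and redo both limits whenever a timing changes.

8. If 0.33% exceeds both limits, go ahead with 150 lambs per pool. If it doesn't, reduce the pool size until a single heterozygote clears them.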